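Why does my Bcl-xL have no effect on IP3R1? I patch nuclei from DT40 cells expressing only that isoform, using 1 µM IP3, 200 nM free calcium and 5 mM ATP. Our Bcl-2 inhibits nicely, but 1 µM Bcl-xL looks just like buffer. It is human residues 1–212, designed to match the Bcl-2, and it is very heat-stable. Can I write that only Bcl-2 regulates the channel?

Not yet, because your Bcl-xL is missing its C-terminal anchor. Purified Bcl-2 tolerates that loss, whereas Bcl-xL can become more stable yet stop inhibiting.

Express residues 1–233 and verify the tail by intact mass, since E. coli can trim it unnoticed. Check that roughly 20 nM halves dye leakage from liposomes treated with 100 nM Bax and 20 nM cBid. Then patch 0.1, 0.3 and 1 µM alongside buffer and your current proteins. Published support is limited, but if only the short Bcl-xL fails, your assay requires its anchor.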